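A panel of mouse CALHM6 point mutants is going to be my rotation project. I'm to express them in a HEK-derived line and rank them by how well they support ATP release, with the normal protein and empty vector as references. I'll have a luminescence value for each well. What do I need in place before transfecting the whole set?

Each reading reflects background release and lysis, plus anything CALHM6 adds, minus breakdown. I can rank mutants only if the normal protein adds something measurable. Brief calcium removal achieves that for CALHM1, but gives no detectable mouse CALHM6-dependent release in HEK-derived cells, for reasons nobody has pinned down. Even my reference would look inactive.

What works in mouse bone marrow-derived macrophages is three hours of accumulation in unchanged, calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to curb breakdown. It may or may not work in transfected cells, so I'll try normal CALHM6 against vector first, each with inhibitor-only wells.

I'll read the supernatants against nanomolar standards in that medium and subtract the vector's stimulated rise from CALHM6's. LDH will flag grossly unequal lysis. If the two don't separate, I'll check expression and recovery of spiked ATP before making anything of it.

The mutants stay in the freezer until I have an assay that tells normal CALHM6 from vector.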